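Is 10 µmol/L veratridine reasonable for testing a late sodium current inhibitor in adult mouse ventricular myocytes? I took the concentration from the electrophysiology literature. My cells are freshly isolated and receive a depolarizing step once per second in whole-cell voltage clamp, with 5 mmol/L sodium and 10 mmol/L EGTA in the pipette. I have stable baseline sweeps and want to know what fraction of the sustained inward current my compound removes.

Yes, that is reasonable. Micromolar veratridine becomes a problem in intact, paced myocytes, where longer depolarizations and accumulating sodium can cause irreversible calcium overload, and titration should start near 20 nmol/L. Your amplifier sets the voltage and your pipette dialyzes the cell, so that amplification is absent. You also need enough modified channels to give a measurable current. Keep 10 µmol/L, wait for a plateau, apply the inhibitor, and wash it out. Subtract the current remaining in saturating tetrodotoxin, then calculate block as 1 − (late current with inhibitor)/(late current with veratridine alone).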